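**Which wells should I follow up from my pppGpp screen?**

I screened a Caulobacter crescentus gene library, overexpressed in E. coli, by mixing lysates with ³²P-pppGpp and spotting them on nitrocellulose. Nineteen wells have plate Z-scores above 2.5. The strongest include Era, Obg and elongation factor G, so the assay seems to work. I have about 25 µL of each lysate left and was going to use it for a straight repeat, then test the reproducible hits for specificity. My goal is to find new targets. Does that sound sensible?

**Best answer**

Your strongest hits are GTPases, and they may be hiding other proteins on their plates. Their signals enlarge the standard deviation, while host GTP-binding proteins add background to every well. A selective binder could fall below 2.5 again in a repeat and never reach your specificity tests.

Spend the lysate first on rescreening the entire library with 100 µM unlabeled GTP. At shared sites, this multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP), so it should reduce that interference while sparing selective binders.

1. Try empty vector, a GTPase and a known selective binder with and without GTP. You want the first two to drop and the last to remain well separated. Adjust the GTP concentration if they do not.
2. Add 10 µL of every lysate to 10 µL of about 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with GTP included. After 10 minutes at room temperature, spot about 2 µL.
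3. Compute fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
4. Compute Z as (fraction bound − plate mean)/plate standard deviation. Treat each plate and condition separately, and exclude added controls.
5. Take forward everything above 2.5 in either screen. Demanding both would lose the newcomers as well as real targets that also bind GTP.
6. Treat wells that remain or turn positive as possible selective binders. Those that drop out probably bind GTP too. Look at raw fractions, since tighter scatter alone lifts Z.
7. Purify the candidates and run binding curves with unlabeled competitors.

The evidence for extra discoveries is thin, so you may gain few or none, especially if your background is low. Repeats or median-based scores might also rescue borderline wells. Finally, 100 µM is only a working concentration, and resisting it does not prove selectivity at the millimolar GTP levels inside cells.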